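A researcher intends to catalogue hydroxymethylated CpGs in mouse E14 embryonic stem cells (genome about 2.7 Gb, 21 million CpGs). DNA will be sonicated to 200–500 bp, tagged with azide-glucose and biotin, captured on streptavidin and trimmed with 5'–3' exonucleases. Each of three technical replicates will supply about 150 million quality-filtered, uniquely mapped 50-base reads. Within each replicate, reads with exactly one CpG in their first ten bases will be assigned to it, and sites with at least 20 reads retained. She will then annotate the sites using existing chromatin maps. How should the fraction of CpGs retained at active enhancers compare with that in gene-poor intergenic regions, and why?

Glucosylation and biotin tagging select fragments containing 5hmC, and the exonuclease stalls near the bound tag. Read starts therefore pile up just upstream of hydroxymethylated CpGs, and sites modified in more of the cells are more likely to reach the threshold.

Some reads will start near a CpG by chance, so it is worth checking whether background could reach 20. Spreading all 150 million reads evenly over 2.7 Gb gives about 0.028 starts per base on each strand. With a ten-base window on each strand, that is roughly 0.5–0.6 reads per CpG. The threshold is about 35 times higher, and under a Poisson model, not even one of the 21 million CpGs would be expected to reach it. Even a local background five times the average would almost never pass. Chance starts therefore cannot drive the comparison.

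The fraction of CpGs retained should be clearly higher at active enhancers, plausibly severalfold, than in gene-poor intergenic regions. In embryonic stem cells, TET enzymes are recruited to accessible enhancer chromatin marked by H3K4me1 and H3K27ac, where continuing methylation and oxidation maintain relatively high 5hmC, particularly beside transcription factor binding sites. Gene-poor intergenic DNA is mostly methylated but undergoes less oxidation, so fewer of its CpGs carry enough 5hmC to yield 20 reads. The enhancer enrichment should appear in all three replicates and reflects real differences in hydroxymethylation.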